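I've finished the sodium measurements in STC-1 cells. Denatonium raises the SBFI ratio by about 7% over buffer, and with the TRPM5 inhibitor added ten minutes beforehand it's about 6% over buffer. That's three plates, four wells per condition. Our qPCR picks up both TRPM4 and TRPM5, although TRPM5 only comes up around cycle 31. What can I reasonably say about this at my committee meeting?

You can say that denatonium produces a small rise in the SBFI ratio, consistent with increased intracellular sodium, and that whether it depends on TRPM5 is still open. With three plates, 7% versus 6% is unlikely to be distinguishable from noise. A Ct of 31 suggests low expression, which would fit a minor role, but the inhibitor could also be underdosed, or be raising the ratio itself and hiding a real block.

For the slide, I'd write: "Denatonium increased the SBFI ratio by about 7% over buffer, versus 6% with a TRPM5 inhibitor (inhibitor-only control pending). TRPM4 and TRPM5 transcripts were detected, the latter at a low level."

Average the wells within each plate so that n is three, and show the paired plate means with a confidence interval for the difference. Label the axis as ratio change, since 7% in ratio doesn't mean 7% in sodium. Bring your reference gene Cts, melt curves and no-RT controls, because someone will ask about cycle 31.

I'd propose these next steps, in order:

1. Confirm that the signal is sodium entry. Replacing external sodium with NMDG should remove the response, while denatonium on dye-free cells will reveal optical interference. Calibrating with 5 to 10 µM gramicidin in sodium standards will give you millimolar values.
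2. Check the inhibitor dose. If it's TPPO, try 10, 30 and 100 µM, ideally alongside TRPM5-transfected cells as a positive control. Measure each response against matching inhibitor-only wells, since 500 µM TPPO alone can raise the ratio in HGT-1 cells, though lower doses and STC-1 cells may differ.
3. Test both channels by knockdown, since TRPM4 is also activated by calcium. Use siRNA against each channel and both together, measuring at 48 to 72 hours. For a TRPM4 blocker, NBA suits these mouse cells better than CBA, and 9-phenanthrol can interfere with UV measurements.
4. If neither knockdown matters, test calcium dependence with 10 to 20 µM BAPTA-AM. A surviving response would point away from both channels, whereas losing it would make sodium/calcium exchange worth examining.

If you only have time for one experiment before the meeting, do the NMDG plate, and include the inhibitor with and without denatonium in normal buffer.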